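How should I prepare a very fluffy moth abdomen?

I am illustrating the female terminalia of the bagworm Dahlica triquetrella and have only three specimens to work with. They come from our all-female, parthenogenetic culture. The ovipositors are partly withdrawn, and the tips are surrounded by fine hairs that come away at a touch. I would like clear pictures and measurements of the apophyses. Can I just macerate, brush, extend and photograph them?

Yes, that order suits your material. Loose hairs call for a different one when they might have come from a male. In Mimallonidae, for example, females can hold apparently male-derived setae in pouches near the papillae anales, and extension can dislodge them. Such specimens are best photographed before extension and their contents kept. Your culture has no males, so there is nothing of that kind to lose. The fluff is the female's own abdominal hair.

1. Photograph each whole animal and give it a number. Keep the head and legs, and a sample of the abdominal scales if you need them for identification.
2. Wearing gloves and eye protection, place the abdomen in 10% potassium hydroxide. Warm it gently in a water bath and check every few minutes, because small abdomens clear quickly.
3. Once the soft tissue has broken down, rinse the abdomen well in water. Ease any eggs and remaining tissue out through the front opening.
4. Transfer it to dilute ethanol and sweep off the hairs with a fine brush.
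5. While the segments are pliable, coax the ovipositor out with light rearward strokes under the microscope. Stop when the membranes are straight, and avoid tugging on the slender apophyses.
6. Finish cleaning without stripping away any attached membranous structures. Stain briefly with chlorazol black and rinse.
7. Keep the preparation submerged and take dorsal and ventral focus stacks with a scale bar. Lay the apophyses level before measuring, since a tilted rod looks shorter than it is.
8. Put the preparation in a microvial of glycerol bearing the specimen number.

With only three females, finish one before starting the others, so that you can adjust the clearing and staining times.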